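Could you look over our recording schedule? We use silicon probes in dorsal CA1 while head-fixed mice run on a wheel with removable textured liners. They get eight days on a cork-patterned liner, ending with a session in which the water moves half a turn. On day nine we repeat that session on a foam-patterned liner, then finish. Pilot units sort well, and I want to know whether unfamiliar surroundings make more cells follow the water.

Keep recording beyond day nine. Foam is both unfamiliar and second, and your schedule cannot separate those properties. With the task unchanged, a second environment can make most place cells follow the goal, even once it is well learned. Keep both existing tests, train on foam until its revolutions equal those on cork, and move the water again. A fading excess favors novelty, and a lasting one favors history. Verify this on your wheel, because support is limited to sparse tactile-belt evidence. For unexplained reasons labs differ, and gains in virtual reality can be modest.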